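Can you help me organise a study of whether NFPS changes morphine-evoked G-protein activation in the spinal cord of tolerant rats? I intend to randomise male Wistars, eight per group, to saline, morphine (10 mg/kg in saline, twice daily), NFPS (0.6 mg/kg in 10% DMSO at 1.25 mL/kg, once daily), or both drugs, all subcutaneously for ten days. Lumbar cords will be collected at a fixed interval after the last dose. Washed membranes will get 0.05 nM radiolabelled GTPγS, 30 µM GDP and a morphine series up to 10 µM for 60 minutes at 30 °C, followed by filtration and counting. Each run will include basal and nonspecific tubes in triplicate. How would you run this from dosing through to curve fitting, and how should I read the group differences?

The DMSO dose is roughly 0.14 g/kg daily, well below the gram-per-kilogram amounts usually associated with systemic effects. It is also cleared between repeated doses well enough to limit buildup, and membranes are washed, so it is unlikely to shift morphine responses. Use that vehicle for the matching injections in groups without NFPS.

Dose at fixed times, balance groups across collection days, and snap-freeze the cords. Prepare each rat's membranes separately, wash thoroughly to remove residual morphine, and equalise protein. Include all four groups in each run, defining nonspecific binding with about 10 µM unlabelled GTPγS. Filter rapidly, wash cold and count.

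Subtract nonspecific counts, express stimulation relative to basal, and fit Emax and log EC50 for each rat. Compare these, and basal binding, by two-way ANOVA with eight animals per group.

A lower Emax or higher EC50 after morphine indicates reduced receptor coupling. If the combination shifts towards saline values while NFPS alone changes little, supported by the interaction term, NFPS has attenuated that loss. If it matches morphine alone, there is no detectable protection.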